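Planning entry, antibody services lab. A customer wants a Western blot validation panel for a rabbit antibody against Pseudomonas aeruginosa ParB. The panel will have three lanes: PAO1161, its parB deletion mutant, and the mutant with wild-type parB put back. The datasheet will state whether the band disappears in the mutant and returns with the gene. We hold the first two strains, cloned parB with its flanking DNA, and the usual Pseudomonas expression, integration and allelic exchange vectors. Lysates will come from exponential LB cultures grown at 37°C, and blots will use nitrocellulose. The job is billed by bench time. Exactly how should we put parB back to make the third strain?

The third lane only has to show that a band of the right size, roughly 32 kDa, comes back with the gene. I'm making no claim about native abundance or chromosome segregation, so a few times more or less protein than wild type would serve. Allelic exchange would cost about two weeks of mating, counterselection and screening. Integration is quicker but adds an insertion check, whereas a replicating plasmid needs one cloning and an electroporation.

Can I simply move the fragment we hold? Since parB lies downstream of parA in an operon, its immediate flanks may contain no useful promoter. I should supply a promoter and ribosome binding site, and leave the protein untagged so the bands line up.

Dose is the real concern. ParB spreads from parS sites near the origin, and a large excess can silence genes and inhibit growth. Ten or twenty copies of a fully induced tac construct could get there. A weakly induced arabinose promoter should stay well short, and it is already somewhat leaky in Pseudomonas. If the antibody sees native ParB, there should be ample room between detectable and harmful.

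The mutant's segregation defect leaves only a few percent of cells without chromosomes, which won't dent a bulk lysate. Plasmid loss over six or seven generations under selection is similarly negligible. Any disturbance of ParA would matter for rescuing the phenotype, but shouldn't prevent continuously expressed ParB from giving a band.

I'll clone untagged parB with a ribosome binding site into our replicating araC-PBAD vector, sequence it and electroporate it into the deletion mutant. I'll grow that strain in selective LB at 37°C, keep induction low at 0.02% arabinose, and harvest near OD600 0.5. I'm confident this will restore the band for the least bench time.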